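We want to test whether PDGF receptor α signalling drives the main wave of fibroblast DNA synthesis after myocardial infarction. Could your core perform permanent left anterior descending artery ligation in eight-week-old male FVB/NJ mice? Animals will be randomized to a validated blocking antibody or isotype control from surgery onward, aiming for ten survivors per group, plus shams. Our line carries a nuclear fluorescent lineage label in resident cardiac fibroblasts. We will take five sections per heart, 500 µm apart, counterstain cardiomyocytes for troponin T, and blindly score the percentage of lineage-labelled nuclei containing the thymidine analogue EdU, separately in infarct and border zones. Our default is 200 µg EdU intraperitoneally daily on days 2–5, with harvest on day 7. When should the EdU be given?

The schedule must sample the main wave of DNA synthesis and leave a readable label at harvest. After permanent ligation in mice, fibroblast proliferation is expected to peak around days 2–4 and subside towards day 7, so injections on days 2–5 span the appropriate period.

EdU is available for only an hour or so after injection, while S phase lasts roughly eight hours. Daily dosing will therefore miss some cycling cells. However, both arms are sampled identically, four pulses accommodate a modest shift in timing, and incomplete labelling helps avoid a ceiling. The result is a comparative index of synthesis.

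Dose and persistence come next. For a 25 g mouse, 200 µg is about 8 mg/kg, a workable dose for click detection. Each division halves the signal, but a positive-or-negative score tolerates several halvings, and proliferation should be slowing after the last injection.

Delivery to the infarct core could be poorer because its artery remains closed. Yet the mouse ventricular wall is only about a millimetre thick, a small nucleoside diffuses hundreds of micrometres within minutes to tens of minutes, and the perfused border is scored separately. Altering the injection days would offer little advantage.

Dividing leukocytes will also incorporate EdU, but the nuclear lineage label excludes them from the count. Scoring a percentage likewise prevents a smaller fibroblast population from being mistaken, by itself, for less synthesis.

Finally, ventricular rupture could remove animals with the weakest repair, particularly under blockade. That would tend to understate an inhibitory effect, and because the rupture period overlaps the proliferative wave, harvesting early enough to avoid it would sacrifice much of the intended measurement.

EdU should be given as planned, at 200 µg intraperitoneally daily on days 2–5, with harvest on day 7.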